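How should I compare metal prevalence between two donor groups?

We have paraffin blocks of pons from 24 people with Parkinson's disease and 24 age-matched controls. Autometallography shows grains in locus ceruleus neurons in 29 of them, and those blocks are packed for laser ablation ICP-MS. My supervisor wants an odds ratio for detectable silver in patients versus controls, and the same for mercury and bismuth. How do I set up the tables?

Best answer: Most people would map the 29 stained cases and enter the other 19 as negative. That could badly distort your odds ratios. Although the stain is very sensitive, it develops only reactive inorganic deposits, while ablation measures every chemical form. Allow for half or more of your 19 to show a metal, usually silver. This expectation rests on limited evidence, so let your own maps establish the rate.

1. Send all 48 cases, using sections adjacent to the stained ones. This matters more than the choice of statistical test.
2. Confirm that each staining run included a known positive. Use counterstain-only sections to distinguish neuromelanin, and record the percentage of neurons with ten or more grains.
3. Map silver-107, mercury-201, bismuth-209 and phosphorus. Sections of 7 µm and a 50 µm spot will do. Find the nucleus on the neighboring stained slide and compare the same side.
4. Score the maps without seeing stain scores or diagnoses. Set thresholds from blanks and surrounding tissue, and accept only signal that follows anatomy away from cut edges. Check doubtful silver against silver-109 and processing blanks.
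5. Within each group, count cases positive by both methods, stain alone, map alone and neither. Divide map-only cases by all unstained cases and give a binomial interval. Keep the stain-only cases visible in your report, since they probably hold deposits too sparse to map.
6. For each element, calculate the odds ratio as (a × d)/(b × c). Here a and b are map-positive and map-negative patients, and c and d are the corresponding controls. Give an exact confidence interval and call the outcome "detected by ablation."

If you also want to claim that the grains are silver, restain an adjacent section after potassium cyanide treatment, following your cyanide safety procedures. Loss of grains supports silver, while persistence points to mercury or bismuth.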